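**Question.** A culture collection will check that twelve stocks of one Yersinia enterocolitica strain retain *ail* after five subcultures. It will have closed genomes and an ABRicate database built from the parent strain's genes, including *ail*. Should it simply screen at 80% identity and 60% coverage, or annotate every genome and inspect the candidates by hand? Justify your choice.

**Model answer.** Absence here would be judged against a single reference, which is risky whenever samples may hold a distant variant of the target. A DNA test for livestock Staphylococcus aureus, built around one lineage, misclassifies a separate Chinese animal lineage as human for that reason. With VFDB, these very thresholds can return no *ail* from Y. enterocolitica genomes that all carry it, probably because reference and target have diverged.

Such a failure requires a substantial gap between the sequence stored and the sequence present. Here the reference comes from the stocks' own parent, and five subcultures cannot bring a gene anywhere near 20% divergence. A retained copy will match almost perfectly, so annotation would add work without changing the calls. The collection should run the simple screen and accept its results.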